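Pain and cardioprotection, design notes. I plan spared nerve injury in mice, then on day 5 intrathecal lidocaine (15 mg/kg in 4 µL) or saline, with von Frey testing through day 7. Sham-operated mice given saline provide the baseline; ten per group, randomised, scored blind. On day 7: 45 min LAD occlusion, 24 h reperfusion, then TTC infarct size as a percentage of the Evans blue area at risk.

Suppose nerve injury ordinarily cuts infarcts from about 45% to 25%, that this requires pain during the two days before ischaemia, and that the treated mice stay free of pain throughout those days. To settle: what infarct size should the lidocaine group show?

Your premises remove the pain that protection requires, so the remaining question is whether the treatment affects the heart by another route. Lidocaine can itself reduce ischaemic injury and block sympathetic outflow, but its half-life is at most an hour or two. After 48 hours, far too little should remain to reproduce a 20-point reduction. The puncture and anaesthesia are shared with your saline groups.

The concentration deserves more attention. For a 25 g mouse, you are putting 375 µg into 4 µL, roughly a 9% solution, which is hypertonic and potentially neurotoxic. Ordinary block wears off within hours, so two days without von Frey responses could partly reflect root damage or weakness. Check gait and the uninjured paw. To change infarct size substantially, though, the injury would probably need to disturb thoracic autonomic outflow or provide its own lasting conditioning stimulus. Both are less likely than local lumbar effects, and a sham-plus-lidocaine group would test for them.

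On your assumptions, expect infarcts of about 45% of the area at risk in the lidocaine group, similar to the shams, against about 25% in nerve-injured mice given saline.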